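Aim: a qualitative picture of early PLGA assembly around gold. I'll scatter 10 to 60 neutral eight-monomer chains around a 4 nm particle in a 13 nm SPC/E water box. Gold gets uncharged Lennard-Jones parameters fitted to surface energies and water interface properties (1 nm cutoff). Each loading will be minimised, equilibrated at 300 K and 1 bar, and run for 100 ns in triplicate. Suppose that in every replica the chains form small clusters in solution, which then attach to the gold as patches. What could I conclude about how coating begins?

Lennard-Jones gold attracts water and polymer through an effective short-range potential. Fitting it to surface energies and water interface properties captures the average cost of displacing water, although the metal cannot develop image charges in response to nearby molecules. Meanwhile, association between chains is governed by the polymer and water parameters.

Could the missing polarisability create this sequence? It would have to change either the clustering in solution or the competition at the surface enough to reverse the outcome. The clusters form away from the gold, where neutral chains would feel negligible image attraction even from a polarisable particle. Their association is what I would expect of a poorly water-soluble polyester. At the surface, induction is much weaker for neutral groups than for ions, acts on both water and esters, and is partly absorbed into the fit for water. It could adjust contact geometry and binding strength, which would matter for a fine ranking of crystal faces, but it is unlikely to change this coarse sequence. The present model is adequate for my aim.

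To document the pathway, I'll use fixed contact cutoffs to follow free chains, clusters in solution and gold-bound chains over time, and record the size of each cluster when it first attaches. Comparing those sizes and arrival times across loadings will show how the amount of polymer affects the process. The same order of events in every independently started replica makes an accident of initial placement unlikely.

I can conclude that, in this model and at these loadings (roughly 8 to 45 mM in chains), coating begins with PLGA oligomers associating in water, followed by adsorption of those small clusters to give a patchy initial layer. That is a qualitative description of the first 100 ns, and it leaves open whether the patches later merge into a continuous shell.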